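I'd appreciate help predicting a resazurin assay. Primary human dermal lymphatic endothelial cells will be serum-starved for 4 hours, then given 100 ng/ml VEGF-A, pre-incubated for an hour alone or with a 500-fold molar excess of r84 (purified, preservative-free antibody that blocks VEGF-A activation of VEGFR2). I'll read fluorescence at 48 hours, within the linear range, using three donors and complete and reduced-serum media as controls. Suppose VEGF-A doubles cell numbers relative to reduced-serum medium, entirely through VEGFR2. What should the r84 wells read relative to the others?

Within its linear range, blank-subtracted resazurin fluorescence tracks the number of metabolically active cells. If reduced-serum medium is set to 1, the doubling with VEGF-A should therefore read about 2.

VEGF-A at 100 ng/ml is roughly 2.5 nM as a dimer, so a 500-fold molar excess of r84 is roughly 1.2 µM, or 0.2 mg/ml IgG. That is far above the concentration needed to saturate a ligand with a high-affinity antibody, and an hour is ample for binding. IgG is stable over 48 hours in culture, so very little VEGF-A should be available to activate VEGFR2 at any point. Although r84 leaves VEGF-A able to bind VEGFR1, that will not sustain a response that runs entirely through VEGFR2.

A 500-fold excess does sound large enough to harm the cells or interfere nonspecifically, but the absolute concentration is what matters. About 0.2 mg/ml is roughly a fiftieth of the IgG concentration in human plasma, and endothelial cells are normally bathed in several mg/ml. The preparation is purified and contains no azide or other preservative. There is also no reason for IgG at this level to sequester VEGF-A appreciably except through its specific binding site. Nonspecific effects should not materially change the reading.

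The antibody removes the added growth stimulus while leaving the basal support from the medium intact, so the cells should remain viable and behave like the unstimulated controls. Absolute fluorescence will vary among donors, making each donor's own reduced-serum wells the appropriate reference.

Expect the r84 wells to read about the same as the reduced-serum control, roughly half the signal of VEGF-A alone after blank subtraction. They should also be well below complete medium, assuming it supports its usual growth. This corresponds to essentially complete inhibition of the VEGF-A-induced increase.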